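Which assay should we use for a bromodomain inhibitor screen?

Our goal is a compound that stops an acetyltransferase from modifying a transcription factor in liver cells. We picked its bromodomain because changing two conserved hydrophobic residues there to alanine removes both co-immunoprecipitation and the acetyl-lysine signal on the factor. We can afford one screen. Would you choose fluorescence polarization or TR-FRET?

Before paying for either, find out whether the enzyme works with its bromodomain removed. Those hydrophobic residues may hold the fold together, and a collapsed domain can hinder the protein around it. Your blots could look just like this even if the domain were dispensable, leaving you screening against the wrong target.

Excise only the bromodomain, using the edges of its predicted fold. Leave the flanking disordered sequence, which might carry the real docking site. Express this alongside wild type, empty vector and a catalytically dead enzyme, with the proteins at similar levels. Score association and acetylation separately.

If both survive, the domain is unnecessary in your assay, whatever the alanine mutant does, and that mutant no longer justifies the screen. If they disappear, try other endpoints and confirm that the enzyme still acetylates itself. Then test the pocket with a well-folded surface substitution before choosing a format.

Support for this precaution comes from limited overexpression work, so your mutant may be telling the truth. One more plasmid is a cheap way to check.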